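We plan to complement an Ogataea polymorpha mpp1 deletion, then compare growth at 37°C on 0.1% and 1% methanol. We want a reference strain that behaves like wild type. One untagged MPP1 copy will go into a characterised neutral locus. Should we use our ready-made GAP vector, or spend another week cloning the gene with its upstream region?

Position effects are the usual worry, but your neutral locus takes care of those. I would look instead at whether supply rises when demand does. Cells often make much more of a regulator when its pathway is needed, and even a strong housekeeping promoter can miss that level.

For you, that moment is the move to methanol. Too little Mpp1 could weaken the methanol enzymes, making a perfectly good gene appear to complement only partly.

As the sole source, one GAP-driven copy of this activator gives reduced target expression, with slow methanol growth in Komagataella phaffii and none in Candida boidinii. Added copies can rescue growth without recovering the concentration response. In your species this is only a suspicion, but you are comparing concentrations, so spend the week and keep the native promoter. Should you need GAP later, test one to three verified copies against that strain. Measure induced MPP1 and target transcripts, and accept the lowest dosage that matches both growth and formaldehyde clearance.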